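An ingredient added merely to keep conditions steady can, if there is enough of it, hold back the very process you are watching. Its effect per molecule may be tiny, but there are a great many molecules.

Take the vesicles that neurons recycle and fill with acid. Swap the surrounding chloride for gluconate and they stall early, so chloride looks essential for finishing. Yet cut the HEPES buffer fivefold and they do finish, though still slowly. Probably pumping is limited without chloride, leaving trapped buffer to decide the endpoint.

You would never discover that by repeating one recipe. Now try a plan from another field.

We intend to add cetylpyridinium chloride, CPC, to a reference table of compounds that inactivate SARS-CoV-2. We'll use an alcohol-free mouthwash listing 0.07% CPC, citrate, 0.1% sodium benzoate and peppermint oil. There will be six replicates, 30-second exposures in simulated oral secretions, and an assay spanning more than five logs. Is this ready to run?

Again we have one recipe, repeated. Inactivation corresponds to acidification, and the preservative to the buffer. Convert the percentages and you find 7 mM benzoate facing 2 mM CPC. Neurons can't tell you which additive matters. It is a particular fact that citrate makes no detectable difference, while benzoate weakens CPC, probably by favouring micelles over free surfactant. Our table could list a strong compound as mediocre, with lovely error bars.

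So the plan needs more arms, because a finished mouthwash can greatly understate its active. We can't simply dilute fivefold, since the CPC would fall too. Instead, set the product beside 0.07% CPC alone, CPC plus 0.1% benzoate, and ideally the vehicle. Match pH, soil and timing, stop exposure promptly on spin columns, and enter the value for CPC alone in the table.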